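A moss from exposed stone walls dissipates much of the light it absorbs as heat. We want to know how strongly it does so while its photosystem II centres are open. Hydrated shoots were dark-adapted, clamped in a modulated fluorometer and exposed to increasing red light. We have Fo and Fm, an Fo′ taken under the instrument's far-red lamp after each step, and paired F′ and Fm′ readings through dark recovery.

Fo′ was read with far-red on, but Fo with it off. Built-in far-red can strengthen the measuring light by a factor g, which therefore belongs in the model.

Let A be the signal scale, p the photochemical rate constant and N the quenching rate constant, both relative to basal decay. With a constant photosystem I signal S:

Fm = A + S

Fo = A/(1 + p) + S

Fm′ = A/(1 + Nclosed) + S

Fo′ = g[A/(1 + p + Nopen) + S]

Because p is large, quenching barely lowers Fo′, and g slightly above one conceals much of it. Measure g as the far-red on/off signal ratio of an inert fluorescent standard. Divide Fo′ by g, then subtract S from everything. Rearranging gives Nopen = (Fo/Fo′ − 1) × Fm/Fo.

For centres reopened in darkness, the same model gives:

Fm/F′ − 1 = p + (Nopen/Nclosed)(Fm/Fm′ − 1)

Fit this line to each sample's nearly simultaneous recovery pairs. Its slope should match the directly calculated ratio. Measure S or vary it widely, since the leaf value of roughly 30% of Fo may not suit moss.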